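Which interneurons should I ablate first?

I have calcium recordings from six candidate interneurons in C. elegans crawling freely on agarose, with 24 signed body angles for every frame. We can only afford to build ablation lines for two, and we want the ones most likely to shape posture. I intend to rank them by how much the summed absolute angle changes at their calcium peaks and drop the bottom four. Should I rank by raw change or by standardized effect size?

Best answer: Either ranking could discard your best candidate. Undulation tends to weaken as turning strengthens, so their changes can cancel in your sum.

Run principal component analysis on pooled wild-type postures, including turns. Rebuild each frame from the first two components to get undulation, and subtract that from the measured angles to get turning. Sum absolute angles within each part, then average both amplitudes around calcium peaks during forward crawling only. Rank neurons on those changes, keeping any that reliably shift either amplitude in contention. The ablations can then test causation.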